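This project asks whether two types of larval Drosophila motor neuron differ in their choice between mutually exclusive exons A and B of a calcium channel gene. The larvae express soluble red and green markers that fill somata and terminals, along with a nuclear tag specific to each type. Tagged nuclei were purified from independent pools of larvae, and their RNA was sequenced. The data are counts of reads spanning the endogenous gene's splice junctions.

The analysis will compare junction counts directly. Location would be a concern if exon choice were inferred from a two-color splicing reporter, because its fluorophores can favor the dominant exon more strongly in terminals than in somata. That design would require matched compartments and a color-swapped construct. Here both cell types are measured through nuclear RNA, and fluorescence contributes nothing to the ratio, so no swap or compartment calibration is needed.

For each pool, we will count reads joining the shared upstream exon to A and to B, applying identical mapping and quality filters throughout. Exon B use will be calculated as B/(A + B). A minimum coverage threshold will be fixed before the groups are compared.

We will fit a beta-binomial model with neuron type as the predictor, adding preparation batch where applicable. Independent pools will be the replicates, and the test will be two-sided. We will report each pool's value and the difference between types with its confidence interval, describing the result as exon use among spliced nuclear transcripts.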